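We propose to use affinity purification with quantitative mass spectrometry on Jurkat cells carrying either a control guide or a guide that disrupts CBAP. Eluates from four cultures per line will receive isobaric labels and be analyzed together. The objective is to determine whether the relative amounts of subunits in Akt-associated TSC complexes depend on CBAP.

The conventional design purifies one TSC subunit and quantifies its partners, but that samples the complex regardless of whether Akt is attached. By immunoblot, TSC1, TSC2 and TBC1D7 purifications from Jurkat cells show no effect of CBAP knockout, although TSC1 rises in pan-Akt purifications. Masking by the unchanged majority is the probable reason. A mass spectrometer would receive the same eluates, so we will start from the kinase and confirm the result by blot.

1. Lyse in 1% Triton X-100 with 1% deoxycholate, and capture with an antibody against total Akt.
2. Process IgG controls alongside, adding TSC2 captures if channels allow. Remove detergent before analysis.
3. Quantify Akt, TSC1 and TSC2 from unique peptides, requiring enrichment over IgG.
4. Calculate TSC1/TSC2 and TSC2/Akt for each culture, and compare genotypes.

If both subunits drop together, we will report reduced binding. If TSC1/TSC2 moves while TSC2/Akt holds, we will report a different composition in the Akt-bound pool, whatever the TSC2 captures show.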